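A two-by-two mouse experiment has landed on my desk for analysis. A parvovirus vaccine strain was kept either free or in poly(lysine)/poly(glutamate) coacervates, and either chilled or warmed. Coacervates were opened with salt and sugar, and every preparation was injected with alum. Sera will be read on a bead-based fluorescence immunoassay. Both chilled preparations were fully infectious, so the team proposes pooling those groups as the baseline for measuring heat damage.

A pooled baseline would probably blend two different responses and make a formulation penalty look like heat damage. I expect the chilled coacervate group to have less IgG than the chilled free group, despite equal infectivity. Its dose carried polypeptides, which I regard as likely interference through epitope masking or competition for alum. Reading the sera on beads cannot undo what happened in the mouse.

My plan is as follows.

1. I will keep all four groups separate, verify antigen and alum doses, and fix an acceptable titer ratio before seeing the data.
2. I will run serum dilutions on beads bearing native capsids and derive titers, since a single dilution may saturate the signal.
3. Most importantly, I will compare the chilled groups first. The difference in mean log titer, coacervate minus free, back-transforms to a geometric mean ratio. Preservation requires its lower confidence bound to exceed my margin.
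4. I will compare each warmed group with its own chilled counterpart. Warmed free virus may still raise antibodies with no infectivity left.
5. I will inspect retained material for droplets at injection concentration, measure antigen in both phases, and compare antibody binding in solution at equal capsid concentration.
6. I will spin down each alum formulation and calculate the bound fraction as 1 − (supernatant antigen / total antigen). A tube without alum will reveal sedimenting droplets.
7. I will request an unheated follow-up that adds free virus in release solution, with and without polypeptides, and a polypeptide-only group. The present design cannot separate polymer effects from those of salt and sugar. If feasible, we will repeat it without alum, where a lasting deficit would argue against alum interference alone.

The evidence behind my expectation is thin and proves no mechanism. The size of any gap must come from our own sera.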